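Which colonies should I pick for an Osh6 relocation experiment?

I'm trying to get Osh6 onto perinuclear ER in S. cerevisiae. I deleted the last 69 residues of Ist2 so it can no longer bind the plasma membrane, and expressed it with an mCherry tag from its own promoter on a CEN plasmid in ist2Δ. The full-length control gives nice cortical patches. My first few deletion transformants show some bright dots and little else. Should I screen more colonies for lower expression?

The telling detail is that your deletion leaves a very long disordered tail attached at only one end. Ist2 seems to need both ends anchored. Cut back to residue 877, it can mislocalize and apparently aggregate even under your modest expression conditions, so don't count on dimmer colonies. Any phenotype could just mean that you have lost functional protein.

A prenylation anchor can rescue the truncation and makes a useful control, but it sends the protein back to contact sites. The tail without the transmembrane domain is no shortcut either, as it tends to be faint and sometimes punctate.

I would transplant residues 704–761, the Osh6-binding region, onto an ER resident that already localizes cleanly, leaving roughly 40 residues of spacer on the membrane side. The idea is untested, so build a few variants. Look for a nuclear ring that matches an ER marker, then check that Osh6 follows it and fails to follow a binding-site mutant.

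Other labs' experiences are mixed, and dots alone don't prove aggregation, so compare several transformants of each design with your full-length control.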